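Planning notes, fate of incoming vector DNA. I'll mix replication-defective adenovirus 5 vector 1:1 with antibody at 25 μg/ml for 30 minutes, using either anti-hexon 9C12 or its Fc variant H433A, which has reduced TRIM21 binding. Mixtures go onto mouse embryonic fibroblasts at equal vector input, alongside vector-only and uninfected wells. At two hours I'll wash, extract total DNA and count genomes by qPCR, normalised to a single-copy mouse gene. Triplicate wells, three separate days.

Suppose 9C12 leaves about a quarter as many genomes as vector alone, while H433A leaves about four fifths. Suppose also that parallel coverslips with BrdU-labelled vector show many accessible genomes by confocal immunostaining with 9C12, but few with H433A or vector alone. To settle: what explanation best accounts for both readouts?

qPCR counts genomes whether or not they are packaged, whereas anti-BrdU reaches them only once the capsid has opened. Total DNA can therefore fall while accessible DNA rises. 9C12 permits entry and accompanies the virion into the cytosol, where TRIM21 binds its Fc and directs the particle to the proteasome.

Could H433A simply be failing to coat the vector? That would require a change in its antigen-binding sites, but residue 433 lies on the CH3 surface of the Fc, far from them. The variable regions and concentration are identical, so both antibodies should coat hexon alike, and the difference can be assigned to TRIM21 recruitment.

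The best explanation is that TRIM21 drives premature capsid destruction, exposing vector DNA in the cytosol, where it becomes both stainable and vulnerable to nucleases. By two hours about three quarters has been lost relative to vector alone, and the BrdU spots are exposed genomes not yet cleared. With H433A, most capsids keep shielding their DNA, leaving few spots and a nearly normal count.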